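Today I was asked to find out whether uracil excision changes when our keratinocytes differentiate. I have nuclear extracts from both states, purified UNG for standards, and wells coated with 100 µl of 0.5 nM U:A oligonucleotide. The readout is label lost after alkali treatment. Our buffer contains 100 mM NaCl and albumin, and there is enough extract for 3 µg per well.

With so little DNA present, other nuclear proteins will probably cover my substrate. I should expect weak cleavage that declines above roughly 0.5 µg of extract, even with perfect standards. I cannot count on salt or albumin to prevent it.

I will therefore put 1 µg/ml herring sperm DNA into every sample and standard from the first plate, giving those proteins somewhere else to bind. Since the threshold is approximate, I will also dilute both extracts serially and compare them only where calculated activity is proportional to protein.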